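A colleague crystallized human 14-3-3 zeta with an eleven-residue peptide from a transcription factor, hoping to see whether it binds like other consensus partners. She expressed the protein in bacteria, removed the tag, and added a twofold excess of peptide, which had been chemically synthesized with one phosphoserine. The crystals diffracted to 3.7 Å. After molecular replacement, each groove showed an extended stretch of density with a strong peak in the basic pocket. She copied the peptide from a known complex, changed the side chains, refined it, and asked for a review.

Start by asking which residues in the sample could carry a phosphate. Here there is only one, because the peptide was synthesized with a single phosphoserine and added as a separate molecule. Her assignment is sound, and a known complex is the right starting model.

Copying can mislead at this resolution when the peptide is fused to 14-3-3 and phosphorylated by co-expressed protein kinase A. The kinase can apparently modify a linker serine lying just before the motif's arginines, and that segment may then fill the groove backwards. Such constructs call for counting residues from the folded domain and refining both chain directions. Her sample has no linker and was never treated with a kinase, so there is no tether to trace and no competing linker site.

She should finish in the usual way. She can keep the standard orientation, center the phosphate on the strong peak, and confirm the peptide in each groove with an omit map. After trimming unsupported terminal residues and checking the geometry, she can describe the complex as canonical.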